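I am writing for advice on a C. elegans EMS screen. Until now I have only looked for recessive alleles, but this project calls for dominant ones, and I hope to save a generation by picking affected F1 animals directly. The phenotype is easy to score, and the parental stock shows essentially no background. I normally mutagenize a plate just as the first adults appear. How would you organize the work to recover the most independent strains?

Affected F1s can originate in two ways, because EMS damage takes a variable number of divisions to become a mutation. Fixation in the parent's germline gives an animal that is mutant throughout. Fixation after fertilization can give one that looks mutant but cannot transmit. Your present timing favors the second route, so I would change that first.

Synchronize by hatching bleached eggs without food, then feed and mutagenize at L2. For normally growing worms, allow 16–24 hours at 20°C. L1 through L3 is workable, although L1 treatment can cost about a third of the brood. Exclude adults.

Use many parental plates and inspect the entire brood over successive days. Jackpots tend to be much smaller than the few starting germ cells would suggest. Isolate several candidates per positive plate against sterility, ultimately retaining one line.

Finally, calculate the share of fertile candidates that produce mutant F2s, and go earlier if it is poor. Mosaicism is inferred, and the drawback of L4 is less established than that of adults. To check locally, compare independent heritable lines per treated parent.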